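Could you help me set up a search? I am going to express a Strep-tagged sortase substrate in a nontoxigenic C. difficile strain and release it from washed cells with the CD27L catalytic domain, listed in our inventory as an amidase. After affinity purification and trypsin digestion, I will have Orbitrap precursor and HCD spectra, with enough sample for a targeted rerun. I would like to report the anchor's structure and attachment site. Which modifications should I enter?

Include stems that begin at D-Glu. Anchors released from intact cells by this domain lack L-Ala, so an amidase-based prediction is 71.037 Da too heavy for each stem. Your search could still return an excellent hit, since a tetrapeptide without its first alanine has the same formula as an untrimmed tripeptide. The effect is established for a single overexpressed, tagged protein in one strain, and step 3 will test it in yours.

1. Build a candidate list of monomers and dimers, each with and without L-Ala.

2. Truncate the database protein at its sorting-motif threonine and allow the stem masses there. Expect the strongest form to add 372.164 Da, comprising Ala, Glu and meso-diaminopimelate (mDAP). At the same retention time, look for weaker additions of 301.127 Da (alanine-free), 358.149 Da (glycine-ending) and 673.292 Da (a dimer with one alanine).

3. Give most of your attention to the main form's fragments. Losing 129.043 Da of Glu while retaining Ala leaves y ions with an extra 243.122 Da and places Glu first. An accompanying 89.05 Da loss supports a C-terminal Ala. An untrimmed tripeptide holds Glu internally and is predicted to shed Ala (71.037 Da) or Ala with Glu (200.080 Da) instead. Your tryptic peptide may contain these amino acids too, so require concordant ions that its own residues cannot account for.

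4. Use the rerun to target the alanine-free form. Threonine-containing y ions with only mDAP attached (+172.085 Da) confirm the site. Do not depend on the main form to supply them.

In your report, say that stereochemistry is inferred from known wall chemistry. Avoid assigning a cleavage specificity to CD27L, because these spectra cannot show whether it or a cellular hydrolase removed the alanine.

Report Glu first when you see both Glu loss with Ala retained and the 89.05 Da loss. Report L-Ala first only if the untrimmed pattern appears instead. With conflicting fragments or just a precursor, give the composition and state that the order is unresolved.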